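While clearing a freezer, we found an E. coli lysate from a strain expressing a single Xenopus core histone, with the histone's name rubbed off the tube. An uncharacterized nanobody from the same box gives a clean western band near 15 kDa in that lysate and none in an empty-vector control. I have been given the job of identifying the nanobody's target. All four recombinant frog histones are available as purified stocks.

Most people would start with one purified histone per lane, and I think that is right here. It falls short when the original band contains overlapping partners, as it can in nuclear extract. H2A and H2B may then reassociate on the membrane and bind a nanobody that ignores either alone. With such a sample I would add paired lanes and confirm any dependence by overlay and ELISA.

This band, however, came from bacteria expressing just one histone. E. coli has no core histones of its own, so there was no histone partner to pair with. The blank empty-vector lane ties the signal to the expressed protein.

I'll run H2A, H2B, H3 and H4 individually at about 0.5–1 µg each, beside the positive lysate and the empty-vector control. I'll use the conditions that gave the band, stain with Ponceau to make sure all four transferred, and keep a duplicate strip for detection reagents alone. If one histone reacts specifically, I'll record it as the target.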